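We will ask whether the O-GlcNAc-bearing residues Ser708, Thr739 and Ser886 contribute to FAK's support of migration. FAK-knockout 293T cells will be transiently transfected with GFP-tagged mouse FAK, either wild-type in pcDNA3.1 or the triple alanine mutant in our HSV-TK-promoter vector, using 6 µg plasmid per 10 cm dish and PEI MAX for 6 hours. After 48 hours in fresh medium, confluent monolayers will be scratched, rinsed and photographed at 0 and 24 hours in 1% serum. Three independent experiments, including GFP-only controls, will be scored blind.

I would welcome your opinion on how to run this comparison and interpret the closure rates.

My first question is what separates the two FAK groups besides three alanines, and the vectors stand out. Wild-type is driven by the CMV promoter of pcDNA3.1, which is exceptionally strong in 293T cells, while the mutant relies on the much weaker HSV-TK promoter. pcDNA3.1 also carries an SV40 origin, allowing large T antigen to amplify it. Equal micrograms of plasmid therefore won't give equal protein. My rough expectation is tenfold or more wild-type than mutant, in the same direction in every experiment.

Could that gap be harmless? It could if even the lower dose saturated the rescue, but I can't assume so. These cells have no endogenous FAK, and transient expression varies widely, so many weakly expressing cells may remain effectively null. Very high FAK can also alter adhesion in its own right. The GFP-only control shows whether each construct does something, but it can't separate dose from sequence. Nor would dividing closure by band intensity help, since the response is unlikely to be linear.

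I also wonder about proliferation, which FAK can influence. Using 1% serum for 24 hours limits this, so it is a smaller concern that parallel cell counts would cover.

As planned, I would expect the mutant to close more slowly even if these residues were irrelevant, so that result couldn't be attributed to them. I would move the mutant into the identical pcDNA3.1 backbone, then confirm matching total FAK by blot and matching GFP-positive fractions and intensities by flow cytometry across the scratch period. Sorted or stable pools near parental FAK levels would be better still. A closure difference at matched expression would implicate the three residues. Attributing it to O-GlcNAc would also require showing reduced glycosylation and considering lost phosphorylation, since alanine prevents both.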